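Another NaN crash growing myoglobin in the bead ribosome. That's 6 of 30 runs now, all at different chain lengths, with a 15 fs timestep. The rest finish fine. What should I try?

My best bet is that a newly inserted bead occasionally lands on top of another one, which would explain failures at random lengths. Check how many steps after the last addition each crash occurred, and replay one from a checkpoint if you can, saving coordinates and energy terms frequently.

If crashes come right after insertion, place the bead one equilibrium bond length from its neighbor, reject overlapping positions and minimize the last 10 to 15 residues. Then run a few thousand steps at 1 to 5 fs before returning to 15. Move the tether gradually too, since a sudden shift kicks the chain.

If they come well into the dwell, 15 fs is probably too long for occasional hard wall collisions or a stiff restraint. Try 10 fs with 1.5 times as many steps, and soften the tether if it's stiffer than your bonds. If the dihedral term fails first, look for three nearly collinear beads, and use an angle potential that keeps them away from 180 degrees.

Should the cause stay unclear, use both the gentler insertion and the shorter step, and confirm with another 30 runs. Don't just keep the 24 survivors, because crashes may preferentially remove chains that compact inside the tunnel.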